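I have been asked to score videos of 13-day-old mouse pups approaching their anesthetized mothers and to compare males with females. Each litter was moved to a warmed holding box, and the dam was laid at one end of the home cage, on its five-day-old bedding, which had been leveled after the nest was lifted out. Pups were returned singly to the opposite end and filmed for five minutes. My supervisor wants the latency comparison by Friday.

Before scoring, I should consider whether these times can be read as approach. That becomes doubtful when pups this young are put on entirely clean bedding. Most may then freeze even with the mother nearby, and a long latency could reflect fear of a strange place. In that setting I would want about 30 cc of soiled home bedding mixed into every 100 cc of clean corncob.

These pups, though, were tested in their own cage, on bedding they had lived on for five days. The entire floor already smelled familiar, and the nest was not there to draw them aside. There is nothing to add and no reason to repeat the sessions.

I will score them in the ordinary way. I will draw zones along the dam's belly and back, then extract entry, latency, total time in both zones and mean distance to the nearer one, with immobility in its own column. Any pup that has not arrived by 300 seconds stays in as censored. Then I will compare the sexes, accounting for litter.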